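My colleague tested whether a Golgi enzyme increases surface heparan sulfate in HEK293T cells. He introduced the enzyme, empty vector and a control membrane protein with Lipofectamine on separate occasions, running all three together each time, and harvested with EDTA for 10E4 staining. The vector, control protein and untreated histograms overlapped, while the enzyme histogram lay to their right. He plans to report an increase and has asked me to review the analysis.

His reading is sound. An apparent increase can mislead when the delivery reagent depletes surface heparan sulfate, as PEI can, because a protein that limits the loss then stains above equally dosed controls. Here he used Lipofectamine, and the vector cells match untreated cells, so there is no depletion to counteract. The enzyme also takes staining above the untreated level.

He should divide the enzyme's background-subtracted median by the vector's for each independent transfection, then report the geometric mean ratio and its confidence interval as planned.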